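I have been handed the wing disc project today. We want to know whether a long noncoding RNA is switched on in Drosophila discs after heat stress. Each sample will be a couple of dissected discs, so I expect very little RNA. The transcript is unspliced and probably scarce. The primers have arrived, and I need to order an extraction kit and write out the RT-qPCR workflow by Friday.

I should order RNeasy Plus Micro and verify its DNA removal with a repeat assay. My primers will amplify the genomic locus too, so carryover could look like basal expression and flatten any induction.

My instinct was RNAqueous Micro, because it comes with DNase. However, that digest can leave appreciable DNA, and even digesting again may not finish the job. With tiny samples, the RNeasy gDNA Eliminator column tends to leave only traces unaided. The support for this is narrow and comes from zebrafish, so my discs need their own pilot.

I will make about five preparations with the column and five without, then give half of each eluate a heat-labile, double-strand-specific DNase. From each, 2 ng goes into qPCR without reverse transcription, beside water controls. One assay will target a multicopy fly repeat, and the other a reference gene with primers that work on genomic DNA. The gene alone could miss low-level residue.

A faint repeat signal by itself makes extra digestion optional. If both targets amplify, I will digest and retest.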